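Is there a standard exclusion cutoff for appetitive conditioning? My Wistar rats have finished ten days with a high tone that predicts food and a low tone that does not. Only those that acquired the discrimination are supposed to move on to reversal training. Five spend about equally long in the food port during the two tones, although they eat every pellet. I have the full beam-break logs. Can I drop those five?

Not yet. Rats with identical training can reveal discrimination through visit frequency or speed while their port time stays flat.

Calculate trial-by-trial entries, percentage time and tone duration minus entry latency, using zeros for inactivity. Taking one rat at a time, pool all tones and days, z-score each measure and extract the first principal component, with approach scoring high. Separate fits let each rat's own habits set the weights.

Compare the tones on that score and on the three raw measures, and report everything. Exclude an animal only if none shows discrimination.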